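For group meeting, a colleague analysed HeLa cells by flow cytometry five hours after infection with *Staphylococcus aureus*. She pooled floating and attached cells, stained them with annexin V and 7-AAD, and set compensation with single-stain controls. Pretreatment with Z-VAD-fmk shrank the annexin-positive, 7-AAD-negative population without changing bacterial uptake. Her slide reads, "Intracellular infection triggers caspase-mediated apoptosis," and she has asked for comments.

The cytometry is sound, but all three observations also fit the drug blocking a bacterial enzyme. Staphopain A causes infected epithelial cells to bind annexin V before they lyse. Z-VAD-fmk inhibits this protease, and uptake does not require it. Staining, rescue and equal uptake therefore cannot single out caspases.

She should rerun the panel, with and without inhibitor, on cells carrying wild-type bacteria, a staphopain A mutant or the complemented mutant. Later harvests are essential because the mutant postpones death. She should count all annexin-positive cells, so that movement between quadrants is not mistaken for survival, and deduct the percentage in equally treated uninfected samples. Rescue is then one minus the ratio of inhibitor to vehicle values.

Rescue of mutant-infected cells would reveal a target besides staphopain. Failure to rescue would still allow caspases downstream of the protease, so she also needs a caspase-knockout line.

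Direct inhibition has been shown only with isolated enzyme, and caspases may yet contribute. For now, the slide should say, "Z-VAD-fmk reduces annexin V staining; its target could be host or bacterial."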